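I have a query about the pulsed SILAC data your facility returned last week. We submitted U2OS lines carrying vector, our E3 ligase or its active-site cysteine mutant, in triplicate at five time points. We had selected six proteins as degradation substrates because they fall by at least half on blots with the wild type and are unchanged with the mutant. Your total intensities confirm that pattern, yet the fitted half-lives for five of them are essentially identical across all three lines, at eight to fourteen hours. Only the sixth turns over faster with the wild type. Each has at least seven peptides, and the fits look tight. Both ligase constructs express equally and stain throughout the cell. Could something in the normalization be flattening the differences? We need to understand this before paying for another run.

Normalization is unlikely to be responsible. My best bet is that the sixth protein is a degradation substrate and the other five are being made more slowly. Half-lives come from heavy-to-light ratios within each sample, so scaling between samples cancels out. Halving abundance through turnover alone would shorten your half-lives to four to seven hours, which these data should readily show.

The mutant cannot identify substrates, because changing the cysteine can also disable transcriptional repression, through an upstream protein or possibly directly. I would consider these explanations, in order:

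1. The five have less mRNA, perhaps because the ligase removes a transcription factor, modifies chromatin or, like parkin, is itself a repressor. Run RT-qPCR on all six in all three lines, with exonic and intronic primers, DNase treatment and no-RT controls. A fall in both signals points to transcription, while a fall in mature mRNA alone suggests faster RNA decay.

2. Their translation is reduced. If mRNA is unchanged, look for a shift toward lighter fractions by polysome qPCR.

3. Newly made molecules are destroyed too quickly for your first time point to capture, leaving survivors that turn over normally. If the first two tests are negative, try a 15 to 30 minute AHA pulse with and without proteasome inhibitor, followed by capture and blotting.

The existing data can be checked without more instrument time. Refit from unnormalized heavy-to-light ratios, since automatic ratio centering is inappropriate for pulse labeling, and correct for each line's doubling time. Then compare the early accumulation of newly labeled protein, using intensities adjusted for loading. It should be roughly halved or lower for the five in the wild-type line.

I would hold off on another run and do the qPCR this week. Meanwhile, test the sixth protein for binding and ubiquitination, and look up whether it regulates gene expression. If knocking it down in vector cells lowers the other five, and restoring it in wild-type cells rescues them, one substrate could explain your whole set.

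If transcription is down, try adding a nuclear export signal to the wild type, moving the intact enzyme away from DNA. Confirm export and match expression. Recovery of the five while the sixth still falls would support a separate nuclear function. This may not work for your ligase, since export also removes any nuclear degradation.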